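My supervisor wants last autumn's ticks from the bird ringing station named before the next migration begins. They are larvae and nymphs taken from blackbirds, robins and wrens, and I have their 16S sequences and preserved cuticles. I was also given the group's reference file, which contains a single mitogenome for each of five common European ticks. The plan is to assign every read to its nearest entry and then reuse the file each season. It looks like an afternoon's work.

On reflection, that file assumes that all five labels are right and that no other tick rides on these birds. I have checked neither assumption. If its Ixodes ricinus entry is JN248424.2, the 16S portion matches I. acuminatus. I could then misname that species at perfect identity while real I. ricinus matched poorly.

I will begin with coverage, looking under synonyms too. I. frontalis, I. arboricola, I. acuminatus and the other plausible species each need several independent 16S records from morphologically identified ticks. Where none exist, I will request vouchers to sequence.

Next I will crop the five mitogenomes to our amplicon, align them with those records and my reads, and bootstrap a maximum-likelihood tree. An entry stays only if it groups with independent members of its species. Deleting one known accession is insufficient, since I cannot tell how many others are affected.

I will then compare the resulting names with the cuticles and with COI, leaving disagreements provisional. Before next season, the rebuilt file must correctly identify known ticks that played no part in building it.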